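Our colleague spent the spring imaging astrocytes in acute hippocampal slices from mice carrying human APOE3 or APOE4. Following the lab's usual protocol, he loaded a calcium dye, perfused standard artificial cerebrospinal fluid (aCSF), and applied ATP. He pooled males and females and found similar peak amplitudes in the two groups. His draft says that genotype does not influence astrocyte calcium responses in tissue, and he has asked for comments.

The conclusion is premature because his aCSF lacks serum. In immortalized astrocytes, removing serum or its lipoproteins raises APOE3 peaks to APOE4 levels within five minutes. Whether slices do likewise is uncertain, and serum is not brain extracellular fluid, so he should test both baths.

He should record slices from each mouse in plain aCSF and in aCSF with 10% fetal bovine serum, matching the ATP solution to each bath. He should then test the genotype-by-bath interaction with mice as replicates, separating the sexes because the difference may appear only in males.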